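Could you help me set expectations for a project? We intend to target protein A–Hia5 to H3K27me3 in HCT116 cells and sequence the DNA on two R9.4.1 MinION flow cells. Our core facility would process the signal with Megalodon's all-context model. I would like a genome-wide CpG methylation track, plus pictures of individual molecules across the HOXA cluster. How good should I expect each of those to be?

The detail that matters is that Hia5 puts 6mA on the very molecules whose CpGs you want. Your averaged track should agree well with bisulfite data, though less well than nanoHiMe's would. That won't vouch for the molecule pictures: on DNA labelled with Hia5 in vitro, this Megalodon model calls single-read CpGs barely better than chance, whereas nanopolish and nanoHiMe lose little. Ask the facility to use one of those two for both outputs, scoring log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, with intermediate values left uncalled.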